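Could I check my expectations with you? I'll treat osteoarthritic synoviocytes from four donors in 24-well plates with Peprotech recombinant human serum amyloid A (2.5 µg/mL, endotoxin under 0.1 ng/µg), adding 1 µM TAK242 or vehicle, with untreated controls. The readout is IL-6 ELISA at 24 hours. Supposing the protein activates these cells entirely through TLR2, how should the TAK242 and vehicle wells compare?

Let me start with the inhibitor. TAK242 binds a cysteine in the intracellular domain of TLR4 and prevents it from recruiting its adaptors. At 1 µM it should block TLR4 well while leaving TLR2 signalling intact, even though the two receptors share MyD88 and the downstream route to NF-κB. So if serum amyloid A works entirely through TLR2, the drug has nothing to block in that response.

What gives me pause is that the protein is made in E. coli, and any accompanying endotoxin would provide a TLR4 signal that TAK242 could remove. How much could there be? At 2.5 µg/mL and under 0.1 ng/µg, you have less than 0.25 ng/mL, and that is the specification's ceiling. Monocytes would notice that amount, but cultured synoviocytes are fibroblasts with little membrane CD14 and are much less sensitive. They are usually stimulated with tens to thousands of ng/mL. Assuming these are the usual passaged cultures, from which macrophages have largely disappeared, I would expect endotoxin to add little beside a substantial dose of an active TLR2 agonist.

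Then there is the readout. Twenty-four hours is ample for IL-6 to accumulate, and this dose of TAK242 should not harm the cells. Osteoarthritic donors can differ considerably in both basal and stimulated secretion, so I would compare drug with vehicle within each donor and then look at the four ratios, using the untreated wells to establish the size of the induction.

On your assumption, those ratios should sit near one. Serum amyloid A should raise IL-6 clearly above the untreated controls, and the TAK242 and vehicle wells should contain about the same amount.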